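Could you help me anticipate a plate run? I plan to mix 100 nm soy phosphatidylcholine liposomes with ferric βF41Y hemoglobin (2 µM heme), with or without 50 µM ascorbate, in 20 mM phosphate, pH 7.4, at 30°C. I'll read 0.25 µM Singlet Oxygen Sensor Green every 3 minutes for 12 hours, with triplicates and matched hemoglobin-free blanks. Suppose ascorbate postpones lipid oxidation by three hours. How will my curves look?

Sensor Green sits one step downstream of the lipid chemistry. It traps singlet oxygen, which is released in small yield when lipid peroxyl radicals combine, so I would first ask whether its timing follows the oxidation. Those radicals and singlet oxygen live for seconds or less, and the fluorescent product accumulates as they react. Any offset from needing enough product to detect should be small beside three hours, and largely shared by both conditions.

Ascorbate can also quench singlet oxygen, but at 50 µM it adds only a few percent, roughly, to the quenching by water, and much of it will be gone by the time rapid oxidation starts. That won't appreciably shift the curve.

You should therefore see two roughly sigmoidal traces after blank subtraction. Without ascorbate, there will be an initial lag, a steep rise as hemoglobin-driven peroxidation accelerates, and then a levelling off. With ascorbate, the trace will stay near baseline for about three hours longer before rising in much the same way. The slopes and final heights may differ somewhat, and the blanks should remain comparatively flat, perhaps with a slow upward drift.

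Take each well's lag from where the tangent to the steepest rise meets the baseline. Three hours spans 60 readings, so provided the delayed rise falls within your 12-hour run, you will see a clearly resolved shift to the right of about three hours.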